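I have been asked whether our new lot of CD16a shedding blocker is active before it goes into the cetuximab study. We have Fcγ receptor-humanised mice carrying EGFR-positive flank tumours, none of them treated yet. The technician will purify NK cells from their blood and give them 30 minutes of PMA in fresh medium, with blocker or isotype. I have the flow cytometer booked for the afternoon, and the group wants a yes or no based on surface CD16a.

The main thing is to compare surface CD16a on the stimulated cells with and without blocker, using matched unstimulated cells to show how much was lost. Preserved staining will mean that the lot is active.

Is there any reason to distrust that reading? There would be if I were staining cells from treated tumours. There, CD16a can be lower under an effective combination, probably because receptor engagement and cytokines also alter synthesis and internalisation, and I would need blood NK cells to judge the blocker. But these cells come from blood and get half an hour of PMA in fresh medium. They have no opsonised targets or tumour surroundings, and a rapid loss under PMA is mainly cleavage. The ordinary assay answers the question, so I will go ahead.

1. I will split each preparation into four tubes, with isotype or blocker, each with and without PMA. The antibodies go in before the PMA.
2. After 30 minutes, I will chill the tubes and stain promptly in the cold, using an anti-human CD16 clone confirmed not to compete with the blocker.
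3. I will gate live CD45⁺CD3⁻NK1.1⁺ singlets and exclude myeloid cells. CD16 stays out of the NK definition, or I would discard the cells that shed it.
4. I will set positivity with a fluorescence-minus-one control and calculate 100 × CD16a⁺ NK cells / all NK cells for each tube.
5. I will confirm that PMA lowers this value in the isotype tubes, then test whether the blocker reduces that loss. The unstimulated pair will show whether the blocker itself slightly dims staining.

I can also save the supernatants, where an active lot should reduce soluble CD16a. If PMA causes a clear loss and the blocker prevents it, I will report that the lot works in this assay.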